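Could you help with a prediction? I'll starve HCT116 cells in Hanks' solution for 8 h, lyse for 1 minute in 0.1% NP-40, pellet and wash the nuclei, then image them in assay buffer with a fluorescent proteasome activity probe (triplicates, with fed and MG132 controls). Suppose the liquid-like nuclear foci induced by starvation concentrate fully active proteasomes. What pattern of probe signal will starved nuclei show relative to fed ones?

Liquid-like foci have no membrane. They persist through weak interactions among components that exchange with the surrounding nucleoplasm, often within seconds, and they last only while those components stay above a threshold concentration. For proteasome foci, that means a continuing supply of ubiquitinated proteins and shuttle factors such as RAD23B.

A minute in 0.1% NP-40 opens the plasma membrane and leaves nuclei that look intact, but it also permeabilizes the nuclear envelope. ATP and ions exchange almost immediately, and soluble proteins leak into a buffer volume that is, roughly, hundreds of times the nuclear volume or more. Washing repeats that dilution. To survive, the foci would have to be anchored or exchange slowly compared with the several minutes needed for spinning, washing and probe labeling. Liquid-like foci are unlikely to meet either condition, so most should dissolve before you image them.

I would therefore expect starved nuclei to look much like fed ones, with diffuse, possibly weak probe signal and few or no bright puncta, even though the foci held fully active proteasomes in the living cell. Overall intensity might differ with how many proteasomes each group retains, but that would not tell you about activity within foci. MG132 should suppress the signal, confirming that it comes from proteasomes, but neither it nor the fed control would reveal that the foci had been lost. The danger is reading the missing puncta as evidence that the foci are inactive.

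To answer your question, add a cell-permeable activity probe such as Me4BodipyFL-Ahx3Leu3VS to intact cells at the end of starvation, and image it alongside a proteasome subunit tagged in another color. Keep the pulse short, since the probe inhibits the sites it labels, and retain the MG132 control. Following the tagged subunit before and after NP-40 will also show directly what isolation does to the foci.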